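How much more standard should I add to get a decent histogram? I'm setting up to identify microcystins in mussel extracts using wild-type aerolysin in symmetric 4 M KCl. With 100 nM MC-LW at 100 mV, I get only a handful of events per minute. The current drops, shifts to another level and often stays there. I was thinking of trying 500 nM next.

Go down to 25 nM or less, and raise the voltage to 160 mV. Your count is low because the pore is occupied. Aerolysin traps MC-LW efficiently and releases it slowly, particularly at 100 mV, and an excess causes the persistent two-level blocks you describe. Adding more would worsen them.

After refilling, look for single-level dips that recover fully. If they still stick, dilute further. Once they are clean, even less than one per second is enough with a longer recording. Run your other standards at 160 mV too, so the histograms are comparable.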